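Can the dullest ingredient in a tube determine the result? In mass spectrometry, a floppy protein held compact by attraction between its oppositely charged regions opens out as buffer concentration rises. The surrounding ions screen that attraction, so the measured shape partly reflects the buffer.

In one enzyme assay, a dye glows inside a hollow host molecule. The solvent DMSO binds that host feebly, yet at routine levels it so outnumbers the dye that it evicts it. In both cases, abundance makes a bystander influential.

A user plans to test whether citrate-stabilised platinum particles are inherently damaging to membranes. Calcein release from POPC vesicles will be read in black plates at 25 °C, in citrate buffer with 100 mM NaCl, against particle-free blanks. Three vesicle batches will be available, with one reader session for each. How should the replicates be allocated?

All the proposed replicates share a concentrated additive, so they would repeat any bias it causes. NaCl stands where the buffer ions and DMSO stood, although its mechanism here is unsettled. Citrate-stabilised gold makes such vesicles leak in saline, yet binds them with negligible leakage in low salt. Platinum may behave similarly, which would exaggerate its inherent harm.

Salt-only blanks cannot expose an effect requiring both salt and particles. Give every session four conditions: NaCl and sucrose media, each with and without platinum. Match both to the vesicles' measured internal osmolarity, keeping buffer, pH and particle-to-lipid ratio constant. Treat batches as replicates, and conclude that added salt is unnecessary only if platinum also releases dye in sucrose.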